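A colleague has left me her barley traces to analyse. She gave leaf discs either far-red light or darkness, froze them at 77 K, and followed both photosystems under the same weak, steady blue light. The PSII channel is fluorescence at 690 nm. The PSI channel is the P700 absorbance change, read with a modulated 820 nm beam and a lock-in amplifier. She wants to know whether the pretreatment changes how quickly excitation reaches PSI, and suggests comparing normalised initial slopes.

Frozen leaves and a long-wavelength PSI channel make me ask whether PSII light is being counted as PSI. That happens when PSI is measured by its fluorescence. PSII's emission trails on beyond the PSI band, so one has to detect at the Fv/Fm minimum, around 750 nm, and fit the leftover PSII share.

Her PSI signal is an absorbance change, however. The 820 nm beam excites essentially no PSII fluorescence, and the lock-in rejects the unmodulated fluorescence produced by the blue light. The tail has no route into this signal, so I have no reason to change wavelength or subtract a share. Her suggestion stands.

I will zero each trace on its baseline before illumination and divide by the final amplitude, so that discs with different amounts of oxidisable P700 are comparable. Then I will fit the initial slope over the same short interval in every trace, average discs within plants, and compare the pretreatments with a confidence interval. A steeper slope will indicate faster delivery of excitation to PSI under that light.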